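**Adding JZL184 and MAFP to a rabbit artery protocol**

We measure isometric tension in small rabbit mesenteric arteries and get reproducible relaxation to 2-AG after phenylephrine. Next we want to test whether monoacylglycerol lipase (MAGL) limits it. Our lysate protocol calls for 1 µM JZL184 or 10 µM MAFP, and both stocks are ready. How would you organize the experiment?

Your trace records the net force left after everything in the bath has acted, including the inhibitor. In rat mesenteric arteries, JZL184 above 300 nM and MAFP above 30 nM reportedly cause relaxation themselves. Your lysate concentrations could therefore mimic potentiation or erase the contraction you need. Those thresholds have little supporting evidence, and rabbits may differ, which makes step 2 essential.

1. Block cyclooxygenase and nitric oxide synthase, and establish submaximal phenylephrine tone.
2. Compare 300 nM JZL184, 30 nM MAFP and vehicle in separate contracted segments for a whole curve's duration, adding no 2-AG. Reduce any inhibitor concentration that lowers tone. Extra phenylephrine can restore force while leaving the confound.
3. Incubate test segments at the accepted concentrations for 40 minutes. Both drugs act covalently, so inhibition accumulates even at these levels.
4. Add 2-AG cumulatively from 1 nM to 10 µM. Percentage relaxation is 100 × (contracted tension − current tension)/(contracted tension − baseline tension).
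5. Compare pEC50 values against vehicle if the curves plateau, and areas under the curves otherwise. Look for enhancement with both drugs, since MAFP also inhibits other hydrolases.
6. Repeat with anandamide, whose response should not increase.
7. Test the pathway with 3 µM capsazepine, or 10 µM capsaicin for 30 minutes followed by washout. Either should nearly eliminate relaxation if it depends on sensory nerve TRPV1, as in rats. The breakdown product arachidonic acid also relaxes rat arteries above 1 µM, but that effect survives capsaicin.
8. If nothing is potentiated, extend the incubation or verify inhibition before increasing the concentration. Incubate arterial homogenate with 1 µM deuterated 2-AG for 20 minutes, then measure remaining labeled 2-AG plus 1-AG by mass spectrometry. Little should survive without inhibitor.

Repeat step 2 whenever you change the concentration, vessel or constrictor.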